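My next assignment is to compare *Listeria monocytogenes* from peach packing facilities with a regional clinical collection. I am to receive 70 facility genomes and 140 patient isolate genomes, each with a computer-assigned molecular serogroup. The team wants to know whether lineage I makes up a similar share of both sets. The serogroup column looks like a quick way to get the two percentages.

I need to be sure what goes into each numerator. Sequence type 1512 types as IIb from its genome and is nevertheless lineage III, so IIb cannot simply stand for lineage I. That reading works for most IIb clones in apple packinghouses, but the exceptions inflate the lineage I count. My peach and clinical sets might hold such exceptions too, and unequal shares of them would distort the difference I am asked to measure. Calling the serogroups again would just reproduce the labels.

With genomes for everything, I can check directly. I will put all 210 through the same 1,827-gene core-genome multilocus sequence typing scheme, adding known representatives of lineages I, II, III and IV. From the pairwise allele differences I will build one neighbor-joining tree and read each isolate's lineage from its branch. Marker patterns will stay in a separate column, and anything I cannot place will be flagged as unconfirmed.

I will calculate both percentages from those placements, and any IIb isolate that groups with lineage III will be counted there.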